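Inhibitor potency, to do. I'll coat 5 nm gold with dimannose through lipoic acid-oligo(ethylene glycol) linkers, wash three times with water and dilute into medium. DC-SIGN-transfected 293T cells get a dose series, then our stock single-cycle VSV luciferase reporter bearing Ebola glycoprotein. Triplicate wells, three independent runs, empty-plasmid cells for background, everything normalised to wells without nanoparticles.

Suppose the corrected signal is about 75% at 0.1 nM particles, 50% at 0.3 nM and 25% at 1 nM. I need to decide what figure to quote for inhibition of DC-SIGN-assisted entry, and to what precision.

Let's put the three points on a log axis. A simple inhibition curve with a midpoint of 0.3 nM and a slope of one predicts 75% signal at 0.1 nM and 23% at 1 nM, so our numbers agree well and bracket the midpoint. Subtracting the empty-plasmid signal lets us assign that curve to the DC-SIGN-assisted component.

Could we be losing luciferase because the cells are damaged? We would need to lose half their output at 0.3 nM particles, which for 5 nm cores is roughly 0.2 µg of gold per ml. That is a very small dose of washed particles with a hydrophilic sugar and glycol coat, so toxicity on that scale is unlikely. Multivalent binding to DC-SIGN, meanwhile, readily explains subnanomolar potency. A viability reading at the top dose would document this, but we have little reason to expect trouble.

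What limits the precision? Our particle molarity depends on core size, and because volume goes as diameter cubed, a 10% sizing error shifts it by roughly 30%. Cells expressing plenty of receptor may also remove some particles from solution, making the free concentration lower than the added one. Those effects argue against extra digits or calling the result a binding constant, but leave us with a useful potency for this assay.

We should quote an IC50 of about 0.3 nM, expressed as added nanoparticles, for DC-SIGN-assisted entry of the Ebola glycoprotein reporter into these 293T cells. One significant figure is right for the numbers given. For the uncertainty, we fit each independent run and report the geometric mean with an interval calculated from the three log IC50 values. If we compare it with free dimannose, we should also give the value per sugar, multiplying by the number of ligands on each particle.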